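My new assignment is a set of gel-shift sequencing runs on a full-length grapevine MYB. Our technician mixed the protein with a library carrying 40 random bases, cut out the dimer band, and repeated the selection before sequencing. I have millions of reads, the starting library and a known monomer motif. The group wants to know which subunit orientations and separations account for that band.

First I'll build matrices across entire dimeric sites from enriched long seeds and their single-mismatch neighbors, letting both halves vary freely. When subunits abut, one half-site may no longer resemble the monomer, so demanding two consensus copies could discard the band's main site. I'll check enrichment in held-out reads against shuffled ones, then change any deviant half's key bases in the matrix and recount. A sharp fall supports that half's contribution. Solid examples remain few, so I won't assume alteration, but I'll exclude no tight arrangement before checking.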